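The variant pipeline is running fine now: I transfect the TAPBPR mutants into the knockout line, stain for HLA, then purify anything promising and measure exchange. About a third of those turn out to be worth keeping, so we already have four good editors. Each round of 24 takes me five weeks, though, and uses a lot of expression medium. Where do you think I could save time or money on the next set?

Your biggest saving is probably in the two thirds of purifications that you don't keep, so first check your construct. With its native transmembrane domain and tail, even editing-defective TAPBPR, such as the TN6 mutant, can rescue HLA-A*02:01 in tapasin knockouts, probably by chaperoning nascent molecules. If that's your format, fuse the luminal domain to the HLA-G transmembrane domain. This chimera reaches the surface, and its rescue depends on binding folded HLA, which editing requires. Run wild type, TN6 and empty vector in both formats with your allotype, and switch only if the wild-type chimera rescues while its TN6 version stays near empty vector.

You could also add a peptide exchange assay on cells before purifying anything, using this chimera or a CD8 cytoplasmic tail swap. Transfect in a 96-well plate, and two days later add a labelled peptide matched to your allotype for 15 to 60 minutes at 37°C, then wash and read by flow. Titrate from 10 nM to 1 µM once to find an unsaturated dose. Include the same controls, and stain for surface TAPBPR and HLA so that abundance doesn't pass for activity.

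Try either screen first on your four good editors and four to six rejects. If it separates them, purify only the top three or four from each round, plus one borderline variant to check what you're missing. That pilot should take about a week once you have the plasmids.

Next, shrink the preps. A 20 µl polarisation reaction with 1 µM TAPBPR uses only about a microgram, so 50 to 100 µg covers an initial titration. If you use secreted, His-tagged protein from suspension cells, try 3 to 4 ml deep-well cultures, or 10 to 30 ml for poor expressers, followed by parallel nickel bead purification and desalting. Check that the beads tolerate your medium, since some formulations strip nickel. Process wild type alongside, and reserve large cultures and size exclusion for finalists. This is also your fallback if the cell assays predict poorly.

Finally, make one large batch of HLA substrate in single-use aliquots, and clone the next set while the current one is expressing. I'd leave the medium itself alone, as lower yields can easily cancel out a cheaper price.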